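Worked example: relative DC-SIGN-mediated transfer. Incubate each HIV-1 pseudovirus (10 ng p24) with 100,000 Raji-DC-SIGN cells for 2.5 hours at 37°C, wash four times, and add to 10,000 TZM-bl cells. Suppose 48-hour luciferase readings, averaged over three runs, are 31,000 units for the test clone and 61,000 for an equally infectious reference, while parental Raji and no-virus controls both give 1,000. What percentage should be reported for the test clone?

The luciferase signal reflects infection of TZM-bl cells by virus that remained with the Raji cells through washing. Subtracting the 1,000-unit background leaves 30,000 units for the test clone and 60,000 for the reference.

One concern is that Raji-DC-SIGN cells lack other capture routes used by dendritic cells, such as Siglec-1 and the mannose receptor. Those routes could change the order of clones in primary cells, particularly mature dendritic cells. The quantity requested, however, is DC-SIGN-mediated transfer, so their absence helps isolate the intended pathway. It would matter only if the result were extended to overall dendritic cell trans-infection.

Another possibility is that the difference comes from free virus surviving the washes, nonspecific attachment or unequal ability to infect the reporter cells. Carryover or attachment would need to contribute thousands of units to shift the result appreciably, yet parental Raji cells give the same reading as no virus. Particle input is matched by p24, and the clones are stated to be equally infectious, so no further infectivity correction is needed.

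The calculation is 100 × (31,000 − 1,000) / (61,000 − 1,000). The test clone should be reported as showing 50% of the reference clone's DC-SIGN-mediated transfer in the Raji-DC-SIGN assay.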